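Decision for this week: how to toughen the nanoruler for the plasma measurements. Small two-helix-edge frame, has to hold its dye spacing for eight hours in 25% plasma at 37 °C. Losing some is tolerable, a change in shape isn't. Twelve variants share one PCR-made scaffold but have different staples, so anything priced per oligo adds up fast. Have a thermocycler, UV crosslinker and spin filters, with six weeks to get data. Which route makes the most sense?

I'd coat the folded rulers with oligolysine-PEG (K10-PEG5k). One reagent covers all twelve variants with no new oligos, and it protects against both nucleases and low magnesium. It can distort open frames or alter dye brightness, so test that first.

1. In week one, remove excess staples from two variants and coat at lysine amine to DNA phosphate ratios of 0.5, 0.75 and 1 for 30 to 60 minutes at room temperature.
2. Compare spacing before and after coating, ideally by single-molecule distributions, which distinguish loss from distortion.
3. In week two, sample at 0, 2, 4 and 8 hours in 25% plasma at 37 °C, alongside uncoated and donor-only controls if you use FRET.
4. Take the lowest ratio that holds the spacing through to all twelve, calibrating them coated.

Choose the anticoagulant now. Heparin can strip the coating, while citrate and EDTA bind magnesium, so use one citrate plasma lot throughout.

If protection falls short, crosslink the coating with glutaraldehyde, spin filter and recheck spacing. If coating itself distorts the frame, try bare rulers with magnesium restored and monomeric actin to inhibit DNase I, watching for clotting.

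For that bare route, also make your shared scaffold with 15 to 20% α-thio-dNTPs. It's cheap and can roughly double survival in serum, though staples stay exposed. Going much higher impairs folding and loses protection. The best level may differ for your frame in plasma, so check spacing and survival against ordinary scaffold.

I'd skip UV welding, which needs redesigned staples and about 310 nm light, and can damage dyes.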